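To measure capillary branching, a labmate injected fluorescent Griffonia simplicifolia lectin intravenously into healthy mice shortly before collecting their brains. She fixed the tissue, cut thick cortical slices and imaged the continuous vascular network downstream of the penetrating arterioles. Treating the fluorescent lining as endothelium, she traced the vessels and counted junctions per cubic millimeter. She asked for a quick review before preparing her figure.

Her interpretation is sound. This lectin can mark smooth muscle instead of endothelium when rat brain arterioles are dissociated with Liberase TM and trypsin, although reports are inconsistent and users of those digests should verify it by CD31 co-staining. She labeled intact mouse vessels from the bloodstream, where the lectin meets the endothelial surface, so that concern does not apply.

She should go ahead, checking junctions in three dimensions to exclude simple crossings, averaging within each mouse, and reporting the result as branch density of perfused vessels.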